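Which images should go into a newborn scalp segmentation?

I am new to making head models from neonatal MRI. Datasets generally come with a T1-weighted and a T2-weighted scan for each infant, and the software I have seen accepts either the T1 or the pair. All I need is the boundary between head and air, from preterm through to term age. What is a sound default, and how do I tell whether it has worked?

A good default is automatic thresholding of the T1. Using the pair seems safer, yet it can leave FSL Betsurf with nearly twice the mean error, and the disadvantage extends from preterm to term. Nobody has pinned down why, although the scalp is less distinct on T2. Betsurf on T1 alone is about as accurate as thresholding overall, but its worst misses tend to be much bigger.

Keep only scans with a complete, undistorted scalp. Try every cutoff, multiplying the fraction of voxels below it by the fraction above it and by the squared difference between the two groups' mean intensities. Apply the cutoff with the greatest product, fill the mask in all three orientations, and retain its outer voxel layer.

To judge the result, manually trace about three infants in each of four age bands. Calculate nearest-boundary distances in both directions for thresholding and T1-only Betsurf, and examine the 95th percentile and maximum alongside the mean.

Support for this default is modest, and it does not cover older children or skull surfaces, where T2 may be useful.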